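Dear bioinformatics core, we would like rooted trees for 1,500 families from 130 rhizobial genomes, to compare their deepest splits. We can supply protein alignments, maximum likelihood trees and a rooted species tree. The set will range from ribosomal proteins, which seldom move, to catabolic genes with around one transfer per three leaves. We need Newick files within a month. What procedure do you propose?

Thank you for the details. Your two groups differ in how heavily a fitted history must lean on its most versatile ingredient. The more freely that ingredient is used, the more easily a mistaken fit probably passes, so one method can be accurate for one group and biased for the other.

The ingredient here is horizontal transfer. Reconciling everything should root the ribosomal trees well if they are accurate, while pulling the catabolic roots toward individual sequences. You would see a striking contrast in deepest splits that our software had created.

We propose to begin with minimal ancestor deviation (MAD) for every family, followed by a reconciliation to tally transfers. Families with no more than about 0.05 per leaf, or 0.1 where the tree is nearly error-free, will be rerooted by parsimony. We will override the default loss/duplication/transfer costs of 1/2/3 with 1/2/5, which gives better roots whether or not transfer is frequent. The remainder will keep their MAD roots, because tuned reconciliation is still less accurate there. Each file will state its method, and you'll also receive the full MAD set for a like-for-like comparison.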